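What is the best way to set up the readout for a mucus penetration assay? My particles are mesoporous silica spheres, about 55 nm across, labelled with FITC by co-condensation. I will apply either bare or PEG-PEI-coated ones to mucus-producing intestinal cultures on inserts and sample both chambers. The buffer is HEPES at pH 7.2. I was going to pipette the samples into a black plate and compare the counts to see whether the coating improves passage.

Raw counts could make a useful coating look like a failure. Adsorbed PEG-PEI can lower the brightness of these particles by a factor of roughly 5 to 20, and with small spheres you should prepare for the upper end. People often expect a cationic layer to repel protons and boost fluorescein, but surface charge does not reveal conditions inside the particle. Local acidity from proton trapping is one proposed cause, with amine quenching and dye loss also possible.

I would set it up as follows.

1. Take your bare control through the same incubation and washes as the coated material, omitting only the polymer. Save the supernatants and check them for escaped dye.
2. Read both formulations at equal silica concentration, choosing a single gain that detects the dim one without saturating on the bright one. Work out R = (coated − blank)/(bare − blank). Do this even if you trust my estimate, because its evidence base is narrow and your polymer loading may behave differently.
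3. Build a separate standard series from each actual dosing suspension, using the same medium as your samples.
4. Add NaOH to a final 1 M in all chamber samples, standards and blanks, and rock overnight. This and the separate standards matter most. Dissolving the silica puts all the fluorescein in one alkaline environment and improves detection, while the matched standards allow for differences in dye content.
5. Read everything together at about 490 nm excitation and 520 nm emission. Obtain concentration from (signal − blank)/slope with the corresponding series, then multiply by chamber volume and divide by the applied mass to get the fraction of the dose.
6. Recalculate R using digested stocks. If it approaches 1, the dye's environment was probably responsible. If it stays low, suspect dye loss and look at your saved washes.

Be cautious about a faint signal in the lower chamber. Digestion cannot distinguish leaked label from particles, so you would need independent evidence before claiming that intact spheres crossed.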